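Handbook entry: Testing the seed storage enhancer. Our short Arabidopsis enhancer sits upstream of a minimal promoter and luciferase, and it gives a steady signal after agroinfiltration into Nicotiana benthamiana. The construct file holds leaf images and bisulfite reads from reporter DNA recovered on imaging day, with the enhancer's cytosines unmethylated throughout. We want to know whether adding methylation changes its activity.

1. Proceed with dCas9-methyltransferase as usual. Targeted demethylation with TET1 becomes necessary when the leaf may already have methylated the reporter, leaving little to add. Here the recovered enhancer is unmethylated, so that cause of false negatives is absent.
2. Test central and terminal guides separately, because editing may be local.
3. Compare each with scrambled-guide, dead-enzyme and dCas9-only controls within leaves, because binding alone can alter expression.
4. Confirm the gain by bisulfite sequencing, since unchanged light output is informative only if methylation rose.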